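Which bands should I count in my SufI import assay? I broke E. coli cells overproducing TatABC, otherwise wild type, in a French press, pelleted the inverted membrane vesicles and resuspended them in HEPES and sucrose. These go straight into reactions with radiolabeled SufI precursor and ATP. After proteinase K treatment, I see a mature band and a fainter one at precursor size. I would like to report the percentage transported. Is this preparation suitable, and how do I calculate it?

The standard approach is to energize the vesicles and divide protected substrate by input, trusting the membrane to supply everything Tat needs. That trust is misplaced when membranes have been dissolved in detergent and rebuilt, or assembled from purified subunits. Such proteoliposomes lack sufficient MPIase, a glycolipid needed for transport, and it has to be fused back in.

Your vesicles went from the French press into buffer without being solubilized, so they retain their own MPIase. Your strain also has its biosynthetic gene cdsA under native control, which allows the level to rise with TatABC overproduction. Use the preparation as it is.

1. Set aside a known fraction of the labeled SufI as an undigested input standard.
2. Incubate vesicles and precursor for 45 minutes at 37°C with 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system.
3. Run parallel reactions with a protonophore, with a twin-lysine signal mutant, and with vesicles lacking TatABC. These test whether protection depends on the proton motive force, the signal and the translocase.
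4. Treat with 0.5 mg/mL proteinase K for 20 minutes at 25°C. Include detergent in one duplicate to confirm that SufI is digested once the membrane is opened.
5. Precipitate with trichloroacetic acid, run the gel, and quantify an unsaturated image after subtracting background.
6. Add the two protected bands together and divide by input, correcting for loading. If the standard represents a tenth of the substrate used for the sample lane, the percentage transported is 10 × protected signal ÷ standard signal. Allow for any labeled residues removed with the signal peptide.

The upper band belongs in the sum provided it disappears in the controls, because a protein can cross the membrane without being cleaved. If both bands behave that way, you can report the number as Tat transport.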